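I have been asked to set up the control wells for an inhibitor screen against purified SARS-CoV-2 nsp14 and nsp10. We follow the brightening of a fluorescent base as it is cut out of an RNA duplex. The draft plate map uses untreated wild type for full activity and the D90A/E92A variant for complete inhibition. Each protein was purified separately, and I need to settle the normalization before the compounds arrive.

Screens usually take the catalytic mutant as zero, but any residual activity would inflate my inhibition values. Labs disagree about this mutant for unknown reasons. With nsp10 it may slowly release penultimate 2-aminopurine after a lag, yet it can look inactive by FRET or gel.

I will take zero from enzyme-free RNA and run mutant alone, nsp10 alone, and both at matched concentrations, well past the wild-type plateau. A rise requiring both supports intrinsic catalysis, although wild-type carryover remains possible. Comparable activity from either alone suggests contamination. I will cross-check on a gel.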